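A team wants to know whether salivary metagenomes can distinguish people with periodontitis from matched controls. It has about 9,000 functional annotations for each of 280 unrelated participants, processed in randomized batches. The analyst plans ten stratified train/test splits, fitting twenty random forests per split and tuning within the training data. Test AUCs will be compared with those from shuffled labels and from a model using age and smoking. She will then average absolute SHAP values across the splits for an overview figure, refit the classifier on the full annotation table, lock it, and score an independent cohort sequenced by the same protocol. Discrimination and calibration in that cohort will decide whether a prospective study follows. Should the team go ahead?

With 9,000 annotations and only 280 people, there are ample chances to fit noise, and the ten test AUCs will look more consistent than independent replicates would because the splits share participants. Tuning stays inside the training data, however, and the decision rests on a locked model scored in new people. Any optimism that survives the internal comparisons should be exposed there. Many more forests would mostly reduce variation between random seeds, which twenty per split probably makes small already.

Redundancy among annotations matters more for interpretation. Functions carried by the same organisms substitute for one another in the trees and divide the SHAP credit, so an important pathway could look modest in the averaged figure. That would be a real risk if the ranking were used to select a reduced panel or argue for a mechanism. Here it supplies only an overview, and the final classifier is refitted on the full table, so nothing is lost through a low rank.

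Sequencing reads are also shared between host and microbes. Inflamed gums may shed more human DNA, leaving fewer microbial reads and making rare functions appear absent in cases. This could contribute to the signal, but the question is whether the measurement distinguishes the groups, and a second cohort sequenced by the same protocol tests whether it does so reproducibly. Randomized batches make a processing artifact aligned with diagnosis unlikely, while matching and the age and smoking model address the most obvious demographic explanations. Calibration could shift if the new cohort has a different proportion of cases, though that would appear in the planned assessment and would not by itself lower the AUC.

The team should go ahead as planned and let performance in the independent cohort decide on the prospective study.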